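A tag changes the protein that carries it, and the change may only show alongside a second alteration. Inactive Parkin, for instance, barely gathers on damaged mitochondria, but does so when given a self-associating tag, probably because each docked molecule brings companions. Catalysis then looks dispensable, which the tagged normal enzyme would never warn me about.

My other reading concerns two bacterial shell proteins, CcmK3 and CcmK4, whose association is underreported when both have C-terminal tags. Tagged CcmK4 is probably clipped, and why matching ends hurts is unknown. The mechanisms differ, but each result belongs to the particular combination.

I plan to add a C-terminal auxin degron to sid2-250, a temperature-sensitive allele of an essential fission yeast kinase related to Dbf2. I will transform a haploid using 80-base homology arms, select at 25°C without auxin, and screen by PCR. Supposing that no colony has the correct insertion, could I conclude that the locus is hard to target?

I would be stacking a tag on a mutation, and two tolerable changes can add up to an intolerable one. Unlike Parkin's tag, mine would most likely worsen the defect. As the cell has no other copy, correct integrants might die, and I would waste weeks lengthening homology arms.

For Sid2 that is only a suspicion, but budding yeast gives it weight. C-terminal miniAID kills dbf2-2 dbf20Δ cells without auxin or induction of the degron's receptor, OsTIR1, probably by further weakening the kinase. One repeat is as fatal as three. Introducing the dominant downstream bypass CDC14-TAB6-1 first keeps the three-repeat strain alive, and galactose plus auxin still stops it proliferating.

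I can't assume that this suppressor transfers between species. I will tag the mutant copy in a heterozygous diploid and dissect tetrads at 25°C. If the tagged spores consistently die while their sisters grow, targeting was not the obstacle. I would then look for a known downstream suppressor that doesn't mask my readout, and put it in before the tag.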